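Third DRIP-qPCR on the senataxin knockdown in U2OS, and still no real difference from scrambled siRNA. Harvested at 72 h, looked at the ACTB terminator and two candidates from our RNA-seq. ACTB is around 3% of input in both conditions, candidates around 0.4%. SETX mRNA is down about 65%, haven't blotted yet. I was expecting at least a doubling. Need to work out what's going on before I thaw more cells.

My best bet is too much senataxin left, since a 65% drop in mRNA may leave enough protein to do the job. ACTB at 3% suggests the IP works, provided it's RNase H sensitive.

- I need to blot first, using any leftover lysate or pellet. Senataxin is about 300 kDa, so that means a 3 to 8% Tris-acetate gel and a long wet transfer. If depletion is under about 80%, I'll try two independent siRNAs at 20 nM, with a second transfection after 24 to 48 h.
- The candidates may be poor reporters, since altered expression doesn't imply R-loops and 0.4% may be near background. I'll check public DRIP-seq tracks and run leftover eluates for SNRPN as a negative, plus RPL13A and more amplicons across the ACTB terminator, on separate restriction fragments where possible.
- By 72 h, reduced transcription or slower growth could be masking an increase. I can check ACTB pre-mRNA in the existing RNA and add a 48 h harvest next time.

If there's no material to blot, the next thaw is just for a small knockdown test. The next DRIP gets RNase H controls and matched confluence.

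If the protein is gone and the signal is still flat, the result may be real, as senataxin effects are often modest and locus specific. Then I'd move to DRIP-seq rather than guess more loci.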